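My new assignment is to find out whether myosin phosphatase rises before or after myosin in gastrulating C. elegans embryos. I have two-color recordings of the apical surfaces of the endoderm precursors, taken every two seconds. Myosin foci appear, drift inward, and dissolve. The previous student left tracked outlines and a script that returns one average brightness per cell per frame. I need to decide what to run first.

Above all, I must measure phosphatase in a small region on the myosin focus and compare that with the cell average. If a focus draws phosphatase from the neighboring cortex, the inherited script will add the gain to the loss and report almost nothing. Fly follicle cells behave that way, though I can't assume worms do.

Because these foci travel, my region has to follow them. I'll use a smooth track based only on myosin, with a box that fits inside the focus's half-maximum contour and avoids junctions. Picking the brightest pixels afresh in every frame could manufacture a correlation.

For box and cell alike, I'll correct both channels for bleaching and divide by their means. The τ maximizing corr[myosin(t), phosphatase(t + τ)] gives the delay, and a positive value puts phosphatase second.

An oscillating box within a steady cell would point to redistribution, in which case the surroundings should dim and larger boxes should weaken the pulse. Oscillation at both scales would suggest recruitment. I'll also image an inert fluorophore, since contraction or focus changes could brighten the box.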